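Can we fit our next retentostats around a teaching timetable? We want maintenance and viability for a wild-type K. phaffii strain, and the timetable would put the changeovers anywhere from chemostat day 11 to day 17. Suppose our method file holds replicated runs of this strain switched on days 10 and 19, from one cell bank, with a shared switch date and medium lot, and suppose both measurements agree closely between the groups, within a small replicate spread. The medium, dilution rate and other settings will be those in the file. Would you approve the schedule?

Set your planned holds beside the range covered in your method file. Days 11 to 17 lie inside days 10 to 19, for the same strain, conditions and measurements, so yes, keep the flexible schedule.

Timing deserves that glance because of what happens in a protein-secreting Δflo8 strain of this yeast. In glucose-limited culture at 0.025 h⁻¹, keeping its chemostat going for 18 days rather than 12 nearly doubles maintenance during the retentostat and lowers viability and biomass yield. Both waits exceed five volume changes, so reaching steady state is not enough to make its starting cultures interchangeable. That strain should be switched at about 12 days in every run.

The penalty cannot simply be carried over to another strain. A lab needing variable holds should compare its longest wait with a prompt switch in replicate, and your file supplies exactly that. The single cell bank, common switch date and common medium lot keep other differences out of the comparison, and close agreement relative to replicate spread is the answer you need.

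You can therefore work in the ordinary way.

1. Inoculate from your usual bank, and run the chemostat with the settings on file.

2. Confirm steady state, then start retention on whichever day in your window suits the teaching.

3. Write the chemostat duration in the run record, as you would any operating detail.

4. Follow dry weight and viability, multiply dry weight by the viable fraction, and fit maintenance from the accumulation of viable biomass.

5. Pool the replicates as usual. There is no reason to set a day-17 run apart from a day-11 run, or to apply a correction borrowed from the Δflo8 strain.

Your comparison covers maintenance and viability in this system, so revisit it if you change the strain or conditions or need longer holds. For the runs you describe, book the reactors around your classes.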